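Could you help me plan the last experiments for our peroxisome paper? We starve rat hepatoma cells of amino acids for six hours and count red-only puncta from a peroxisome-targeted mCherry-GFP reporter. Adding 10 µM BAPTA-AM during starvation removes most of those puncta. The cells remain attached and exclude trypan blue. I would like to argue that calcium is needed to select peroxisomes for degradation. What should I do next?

First find out whether those cells can still carry out ordinary autophagy. BAPTA-AM can suppress it at 10 µM, and peroxisomes would then stay out of lysosomes even if their selection were normal. Trypan blue cannot reveal this.

1. Prepare fed and starved cultures with vehicle or 2.5, 5 or 10 µM chelator, loaded exactly as for imaging.
2. Give half the wells in each condition 200 nM bafilomycin A1 for the last two hours.
3. Blot for LC3 and normalize to loading. Flux is LC3-II with bafilomycin minus LC3-II without it.
4. Repeat the puncta counts at a dose whose flux stays near vehicle in both media.

If puncta still decline, you have support for a selective role, which calcium channel knockdowns could strengthen. If they decline only when flux does, chelation cannot support your claim.

I centered the range on 5 µM because it is a reasonable starting dose for mitophagy in Parkin-expressing RPE1 cells. That is thin guidance for hepatoma peroxisomes, so let your own blots decide.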